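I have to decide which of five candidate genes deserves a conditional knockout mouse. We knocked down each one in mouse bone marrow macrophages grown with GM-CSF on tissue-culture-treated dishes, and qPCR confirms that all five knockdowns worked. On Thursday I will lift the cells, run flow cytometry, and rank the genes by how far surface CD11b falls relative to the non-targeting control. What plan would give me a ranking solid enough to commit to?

Your ranking depends on how you lift the cells. Warm Accutase itself reduces CD11b staining, and unequal losses could promote the wrong gene even if every dish is handled alike.

Give each rinsed dish ten timed minutes of Accutase at room temperature. Move the loosened cells into cold medium containing 10% serum, then gently scrape the remainder into cold PBS and combine. Expect plenty of scraping, and never warm stubborn dishes or give them longer. The evidence is limited, so confirm your leading gene using cells scraped after 15 minutes in EDTA on ice.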